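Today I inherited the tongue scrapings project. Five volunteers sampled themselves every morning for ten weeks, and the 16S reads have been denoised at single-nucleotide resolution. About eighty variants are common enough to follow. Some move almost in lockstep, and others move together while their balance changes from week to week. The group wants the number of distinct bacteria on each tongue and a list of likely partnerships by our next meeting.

Before counting, I need to know which variants are copies within one genome. It would be easy to merge the lockstep pairs and split the rest. But two species living in the same patch of biofilm can agree to within counting noise, and real copies can drift if coexisting strains carry them in different proportions. The genome search will matter most, because it can overturn either call.

1. I will list strongly correlated pairs for each volunteer, checking raw counts and proportions, since depth and normalization can each manufacture correlation.
2. I will classify both members with the Human Oral Microbiome Database and compute their percent identity.
3. I will run local BLAST with both sequences against whole genomes of both assigned taxa and close relatives, saving the best full-length match per variant per genome. One representative 16S per species would conceal the copies I am looking for.
4. If both match exactly at separate loci in one genome and covary tightly, I will merge them, noting any drift as a possible mixture of strains.
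5. If each matches a different taxon closely and the other's genomes poorly, I will keep both, even with a perfectly flat ratio. My yardstick is the divergence among copies in those genomes, usually about 1% or less. I can report such pairs only as possibly interacting or sharing a habitat.
6. If close variants share no genome, I will present both counts. Draft assemblies often collapse rRNA copies, and our volunteers' strains may be unsequenced.

For every merge, I will compare reads with copies: a genome with three of one and one of the other predicts about 3:1. I will also look for mornings when either variant is abundant alone.

Oral genome coverage is good, but this approach has had little validation, and a reference shows only that sharing is possible. If a main conclusion rests on one pair, we should sequence that volunteer's isolates.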